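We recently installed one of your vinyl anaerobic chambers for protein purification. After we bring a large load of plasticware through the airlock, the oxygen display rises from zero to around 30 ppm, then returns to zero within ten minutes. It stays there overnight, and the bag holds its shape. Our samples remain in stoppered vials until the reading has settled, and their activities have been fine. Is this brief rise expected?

Yes, a brief rise to around 30 ppm is normal after a large load. The airlock leaves a little residual oxygen, and plasticware carries more in. Recovery within ten minutes shows that the catalyst is working, and the steady overnight reading and firm bag give no reason to suspect a leak.

Carry on keeping samples stoppered until the display settles. To reduce the rise, open sleeves and loosen lids before cycling, or add an extra purge. Plastic releases dissolved oxygen slowly, so bring in tubes and tips that will touch sensitive protein at least a day ahead.

If recovery starts taking noticeably longer with similar loads, check that hydrogen is in the recommended range, then regenerate the catalyst as described in your manual.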